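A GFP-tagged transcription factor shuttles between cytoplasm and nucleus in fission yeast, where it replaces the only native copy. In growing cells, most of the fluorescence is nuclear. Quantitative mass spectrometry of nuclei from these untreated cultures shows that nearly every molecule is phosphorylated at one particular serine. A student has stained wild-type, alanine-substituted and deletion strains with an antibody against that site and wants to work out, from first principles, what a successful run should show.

The usual approach takes untreated wild type as the positive control and expects staining wherever the tag is bright. Its flaw is that it assumes the abundant pool is phosphorylated, which can be false for a shuttling protein.

Let T be the amount of protein in a compartment and f its phosphorylated fraction. The tag signal is proportional to T, while the antibody signal is

S = k × f × T + B,

where k is detection efficiency and B is background.

If phosphorylation accompanies exit, f can be near zero where T is largest. Then S is close to B even when staining works. One would need to trap the departing pool, or use a recognized aspartate mimic, whose permanent epitope makes f effectively one.

Here, mass spectrometry already puts nuclear f near one. The equation reduces to S ≈ k × T + B, so staining should follow GFP and the usual approach is correct.

Estimate B from the alanine and deletion strains, and accept runs in which wild-type nuclei clearly exceed it. Blank wild-type nuclei imply poor detection, so check wall digestion, fixation and the antibody.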